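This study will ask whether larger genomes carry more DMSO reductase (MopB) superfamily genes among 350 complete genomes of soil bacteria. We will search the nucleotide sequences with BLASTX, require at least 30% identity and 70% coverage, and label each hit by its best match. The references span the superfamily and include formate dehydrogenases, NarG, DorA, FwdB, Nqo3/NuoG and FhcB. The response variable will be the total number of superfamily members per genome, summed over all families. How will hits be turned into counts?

Best-match labels arise when BLASTX translates a genome in six frames, compares the translations with reference proteins, and the pipeline gives each matching locus the family name of its highest-scoring reference. A label therefore records overall resemblance and does not establish that any particular residue is present.

That matters when labels are used to count a specific enzyme. Apparent Nqo3/NuoG subunits, which lack the metal ligand, can be assigned to cytoplasmic formate dehydrogenase even when Nqo3 is a reference, although the evidence is thin and the frequency is unknown. An estimate of formate dehydrogenase prevalence would require checking every hit for cysteine or selenocysteine at the ligand position.

Our response variable, however, is the sum over the whole superfamily, to which Nqo3 and FhcB both belong. A NuoG gene adds one to that sum whether it is labeled NuoG or formate dehydrogenase. Removing it for lacking a ligand would discard a true member. The ordinary procedure is therefore appropriate.

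1. We will search every genome against the same reference set with the same settings.
2. We will retain hits that reach 30% identity and 70% coverage.
3. We will merge overlapping matches to the same locus and keep the best one, so that a gene resembling several references is counted once.
4. We will add up the retained loci in each genome, including those labeled Nqo3/NuoG or FhcB.
5. We will model that total against genome size, allowing for relatedness among the bacteria.
6. We will describe the totals as superfamily genes, since they include members that carry no molybdenum or tungsten cofactor.

Moving a gene from one family to another cannot change these totals. We will use the best-match results as they stand, without a ligand filter.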